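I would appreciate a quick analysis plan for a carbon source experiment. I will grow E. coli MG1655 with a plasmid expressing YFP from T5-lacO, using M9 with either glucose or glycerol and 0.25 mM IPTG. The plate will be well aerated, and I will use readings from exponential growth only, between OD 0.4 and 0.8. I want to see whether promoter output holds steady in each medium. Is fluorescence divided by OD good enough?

Fluorescence/OD reflects a promoter only as faithfully as the fluorescent protein reports it. In your host and media, the flavin-based proteins EcFbFP and PpFbFP give a steadily sinking ratio when driven by this strong promoter, particularly on glycerol. Anyone using them should move to iLOV and compare it with YFP or GFP before interpreting a slope.

Your reporter is YFP, and your readings will come from aerated, exponentially growing cells. Those are the conditions in which YFP serves as the benchmark, so the plain ratio is good enough and you need no further construct.

Set up replicate wells for each carbon source, with nonexpressing MG1655 in both media on the same plate. Keep the plate shaking between readings. At every time point, divide YFP fluorescence by OD and subtract the corresponding ratio for nonexpressing cells in that medium. Plot the corrected values across your chosen OD window. Report a level curve as steady output, and treat a slope that is consistent across replicates as a change in expression.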